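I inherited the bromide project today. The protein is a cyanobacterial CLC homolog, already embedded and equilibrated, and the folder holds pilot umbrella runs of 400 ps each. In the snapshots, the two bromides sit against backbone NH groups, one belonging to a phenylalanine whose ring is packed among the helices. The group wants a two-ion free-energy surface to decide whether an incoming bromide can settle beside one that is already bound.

Most people would fill out the ion grid and trust the overlap. I hesitate because that phenylalanine's χ1 may shift its coordinating NH. If it seldom turns in 400 ps, my surface will splice together different sites and could lose the paired state altogether. The starting structure won't protect me, since loading can change the preferred rotamer.

The evidence for this effect is narrow, so I'll begin by plotting all the lining residues' torsions across the pilots. If one is sluggish, most of my allocation goes to a full surface for each of its rotamers. Each gets one uniform dihedral restraint that barely prevents escape, ion windows 0.5 Å apart at 20 kcal/mol/Å², and its own WHAM run.

I also need to scan the torsion with no bromide, one in either site, and two. I'll try 10° steps at 20 kcal/mol/rad², launching from each well until the curves match. Whichever rotamer holds the pair should gain population when both ions are present. My figures will be labeled by rotamer, without comparing absolute heights between them.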